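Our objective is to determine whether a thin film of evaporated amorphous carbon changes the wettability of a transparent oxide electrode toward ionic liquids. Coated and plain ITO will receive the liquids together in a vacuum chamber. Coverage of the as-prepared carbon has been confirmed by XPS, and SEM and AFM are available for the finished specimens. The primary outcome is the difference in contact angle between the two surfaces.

Eligibility will depend on the state of the carbon after exposure. Ionic liquids can detach it, so accepting specimens on their initial XPS could mean comparing ITO partly with itself. This would probably shrink the apparent difference, and replication would not restore it.

Each liquid will be applied at 25, 50, 100, 150, and 200 monolayers, with unexposed pieces of both surfaces retained. Before any angle is measured, open areas and pinholes will be surveyed by SEM at 20,000–100,000×. Oxide grain texture, receding carbon, or very small droplets among large ones will prompt an AFM check for steps matching the film thickness. A missing indium signal will not count as proof of integrity, since liquid can mask it.

The primary comparison will use a matched dose below the onset of damage and omit coating edges. For planning, a 20 nm film should be presumed vulnerable by about 200 monolayers, and by half that with a short-chain triflate. Because the evidence is largely qualitative, we will locate the onset for each liquid. If no specimen qualifies, we will repeat at lower doses.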